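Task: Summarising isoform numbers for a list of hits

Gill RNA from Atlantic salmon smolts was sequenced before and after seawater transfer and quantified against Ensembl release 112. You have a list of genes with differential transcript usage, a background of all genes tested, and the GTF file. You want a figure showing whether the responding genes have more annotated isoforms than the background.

Tabulate transcripts per gene across the complete GTF before plotting, and see where the values stop. In this release they end at ten. A software limit is suspected, though unconfirmed, so taking ten literally may undercount isoform-rich genes and flatten your contrast.

Make "10 or more" the final histogram bin, and give the percentage of hits and of background genes in it. Omit that bin from both means, and caption them as covering genes with fewer than ten transcripts. Leave the omitted genes in the seawater expression analysis. Recheck the endpoint whenever you change releases.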